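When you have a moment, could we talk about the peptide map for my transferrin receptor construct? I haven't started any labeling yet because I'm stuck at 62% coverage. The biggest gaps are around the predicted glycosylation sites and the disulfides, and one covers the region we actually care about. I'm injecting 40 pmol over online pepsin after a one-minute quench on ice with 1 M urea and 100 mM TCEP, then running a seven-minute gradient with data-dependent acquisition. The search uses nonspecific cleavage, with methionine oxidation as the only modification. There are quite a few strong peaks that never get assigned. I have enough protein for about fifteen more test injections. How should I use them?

Search your existing data again before spending any injections. Those strong unassigned peaks are probably glycopeptides, which your current search cannot find, with disulfide-linked peptides next most likely.

Look for oxonium ions at m/z 204.087 and 366.140 in their fragment spectra, then use Byonic or MSFragger-Glyco with glycans appropriate to your expression host. Include O-glycans if the construct retains the stalk, and check that the database matches your exact construct.

Then I'd use the injections like this, judging each by coverage of your key region:

- Use two on protein treated with PNGase F, allowing Asn to Asp conversion in the search. Gaps that close were caused by glycans.
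- Use one on protein thoroughly denatured and reduced at neutral pH before acidifying. Gaps that close here point to an inadequate quench.
- Spend five on stronger quenches, since yours is mild and TCEP works slowly in cold acid. Try final concentrations of 2 to 4 M urea or 1.5 to 2 M guanidine, with 250 to 400 mM TCEP, for one to three minutes. Check that the mixture is at pH 2.5, and keep the shortest hold that works to limit back-exchange.
- Give three to digestion, trying slower flow through the pepsin and then nepenthesin II or protease XIII for different cuts.
- Keep four for the winning condition, with one longer gradient to collect more identifications and three runs on your real gradient to confirm them.

Peptides found only after deglycosylation won't appear at those masses when you label glycosylated protein, so follow the most abundant glycoform instead. Glycans retain some deuterium themselves, so compare the same glycoform between states.

If your region stays missing, use an acid-active enzyme such as PNGase Rc after the quench for a glycan gap, or electrochemical reduction for a stubborn disulfide. You can also label deglycosylated receptor, provided it remains dimeric and binds transferrin.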